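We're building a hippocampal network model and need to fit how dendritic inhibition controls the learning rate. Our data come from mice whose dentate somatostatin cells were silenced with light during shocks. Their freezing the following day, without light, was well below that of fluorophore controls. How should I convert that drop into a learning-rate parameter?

That conversion could mistake inaccessible memory for absent learning, because fear acquired during silencing may emerge only under renewed silencing.

Before fitting, reapply the training illumination without shocks in both the original and an unfamiliar context, balancing order across mice. Record two minutes unlit, three lit and two unlit. Compute lit minus initial percent freezing.

If either context shows a reversible increase absent from fluorophore controls and opsin mice trained unlit, your model needs stored fear with state-dependent retrieval. Not every lab finds this, so let your own test decide.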